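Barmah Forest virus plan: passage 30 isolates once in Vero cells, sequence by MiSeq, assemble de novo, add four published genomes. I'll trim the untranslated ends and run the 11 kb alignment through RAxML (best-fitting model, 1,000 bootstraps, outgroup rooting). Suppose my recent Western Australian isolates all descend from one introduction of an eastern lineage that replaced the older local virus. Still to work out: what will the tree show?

Let's follow the ancestry from isolate to tree. One Vero passage might change a few consensus bases, but we would need many shared changes to disguise lineages separated by years of evolution. Assembly keeps each isolate's majority sequence, and trimming removes little of the informative variation.

We then force all 11 kb onto one history, so could recombination mislead us? It would require coinfection by both lineages and exchange of a substantial segment. That is uncommon in alphaviruses, and a short exchanged tract would be outweighed by the remaining genome. Finally, a distant outgroup could misplace the root, but it would be unlikely to break up a tight recent cluster.

We should therefore see the recent Western Australian isolates form one clade, probably well supported, nested within the eastern lineage, with eastern viruses as its closest relatives. If eastern sampling is sparse, it may appear as their sister group instead. Any older Western Australian isolates will sit outside that clade, separate from the ancestry leading immediately to it. We read replacement from the collection dates, because the old local lineage will contain no recent isolates. Branch lengths will show substitutions per site, so the tree alone will not date the introduction.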